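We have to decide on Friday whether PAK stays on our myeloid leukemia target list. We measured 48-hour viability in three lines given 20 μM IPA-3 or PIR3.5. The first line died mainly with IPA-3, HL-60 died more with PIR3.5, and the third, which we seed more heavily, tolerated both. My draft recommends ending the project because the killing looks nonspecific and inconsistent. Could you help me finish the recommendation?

That draft could discard a valid target by reading a toxic control as a verdict on IPA-3, and low exposure as resistance. PIR3.5 can kill particular lines heavily for unknown reasons, which leaves IPA-3's mechanism open. Recommend deferring the decision for the following work.

Start by testing vehicle and both compounds at 5, 10 and 20 μM in each line, at a common density for 48 hours. The evidence on PIR3.5 toxicity is thin, and a pass in one line does not cover another. Wherever it kills substantially, report it separately and stop using it as background.

Then check whether your tolerant line simply accumulates less IPA-3. Measure unstained cells by flow cytometry after one hour, using 405 nm excitation and 450 nm emission. Subtract the untreated mean fluorescence from the treated mean and divide by cell diameter cubed.

Base the project decision on an unrelated PAK inhibitor and genetic depletion. If they lower phospho-PAK2 Ser141 as far as two hours of IPA-3 does, and reproduce the killing, PAK deserves its place.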